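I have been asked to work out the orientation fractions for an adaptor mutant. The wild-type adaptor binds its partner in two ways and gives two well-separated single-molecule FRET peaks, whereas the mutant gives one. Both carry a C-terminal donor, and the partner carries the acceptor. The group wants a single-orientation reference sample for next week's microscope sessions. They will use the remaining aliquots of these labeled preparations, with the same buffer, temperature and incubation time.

My first question is which molecule the answer has to describe. A dye can disfavor one binding orientation and make a modest mutation appear to abolish it, even when wild type retains both peaks. That causes trouble when someone measures a labeled mutant and then uses it unlabeled. In that case I would want an independent measurement of the mutant in both forms.

Here, next week's sample comes from the very preparations that were measured, under matching conditions. Whatever the dyes contribute will still be there, so I can take the fractions straight from FRET.

I will select molecules with an active donor and acceptor, apply the usual background, crosstalk and detection corrections, and fit the histogram using the wild-type peak positions as guides. Each orientation's fraction is its peak area divided by the sum of both areas. For the missing peak, I will give an upper limit based on the counts and background.

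If that limit is low enough for a reference sample, I will approve the aliquots and record the result for this labeled complex.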